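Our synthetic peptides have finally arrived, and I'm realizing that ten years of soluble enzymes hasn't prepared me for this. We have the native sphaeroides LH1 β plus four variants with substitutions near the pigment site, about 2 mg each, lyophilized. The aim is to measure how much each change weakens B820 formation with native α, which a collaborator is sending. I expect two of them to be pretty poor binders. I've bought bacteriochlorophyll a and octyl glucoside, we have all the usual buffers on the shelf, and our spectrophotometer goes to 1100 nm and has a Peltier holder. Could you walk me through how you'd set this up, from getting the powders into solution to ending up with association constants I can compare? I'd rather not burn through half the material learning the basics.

I'd mix everything in concentrated octyl glucoside (OG), dilute until B820 forms, and compare all five at one detergent concentration, ionic strength and temperature. A 1 mL assay at 2 µM uses only about 11 µg of β, so you can afford to practice with the native pair.

- Dissolve each peptide in hexafluoroisopropanol, quantify by A280 (adjusting for aromatic substitutions), and dry into 2 to 10 nmol aliquots in glass. Store at −20 °C.
- Make 50 mM Tris, pH 8.5 (435 mg base and 221 mg hydrochloride per 100 mL), with no added salt. The customary 50 mM phosphate has a much higher ionic strength, which the native pair tolerates but your poor binders may not.
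- Make fresh BChl in acetone under dim light, using about 70 mM⁻¹ cm⁻¹ at 770 nm.
- Dissolve 2 nmol each of α and β in 150 µL of 4.5% OG in the Tris buffer. Dilute to 0.9% and add 4 nmol BChl in under 10 µL.
- At 20 °C, dilute stepwise toward 0.6% OG, scanning from 700 to 950 nm until stable. Free pigment absorbs near 777 nm, the subunit near 820, and larger assemblies near 870. A broad band around 850 can be aggregated pigment.

Choose conditions giving substantial but incomplete B820 with little 870 nm absorbance, and try a suspected poor binder before committing. Then run about eight β concentrations from 0.25 to 20 µM at fixed α and BChl. Duplicates will use roughly 0.5 mg.

Include pigment alone and each β without α. Sphaeroides β can form a B820-like homodimer, so any appreciable contribution needs its own term in the fit.

Separate the overlapping bands, taking roughly 172 mM⁻¹ cm⁻¹ per B820 subunit and 55 for free BChl. Fit K = [B820]/([α][β][BChl]²), with free concentrations from mass balance. These are apparent constants, best compared as ΔΔG = RT ln(K native/K variant).

If the weak variants barely assemble, cool to about 10 °C or lower the OG, repeating the native alongside. Should that push the native to 870 nm, bridge the two conditions with an intermediate variant. If there is still no band, report an upper limit on K in that buffer and save your peptide.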